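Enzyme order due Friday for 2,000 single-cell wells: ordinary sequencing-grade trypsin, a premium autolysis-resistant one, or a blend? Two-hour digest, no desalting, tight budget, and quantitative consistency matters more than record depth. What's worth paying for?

I'd buy a trypsin/Lys-C blend. In a two-hour digest, Lys-C reduces missed cleavages at lysine, which helps consistency. At 2 ng per well you need only 4 µg, or 20 µg at 10 ng, so one or two 20 µg vials should cover the study, including dead volume.

I'd spend in this order:

1. Get enough of one lot for the whole study plus repeats, so an enzyme change doesn't become a batch effect.
2. Pay the extra for the blend, which is very little per well. If that's still too much, ordinary modified sequencing-grade trypsin is a sound fallback and already resists autolysis reasonably well.
3. Choose premium trypsin only if autolysis peaks demonstrably interfere in your runs. Without desalting everything reaches the column, but lowering the dose is the cheaper first fix.

Start with 2 ng per well in about 1 µL of 50 to 100 mM TEAB, pH 8.5, with 0.02% DDM at 37 °C. Before committing cells, compare 1, 2 and 5 ng on 250 pg lysate aliquots, six wells each, and take the lowest dose at which CVs and missed cleavages level off.

Freeze concentrated single-use aliquots in the supplier's recommended buffer and dilute just before dispensing. Check your dispenser's priming volume before Friday, since it can consume more enzyme than the wells do.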